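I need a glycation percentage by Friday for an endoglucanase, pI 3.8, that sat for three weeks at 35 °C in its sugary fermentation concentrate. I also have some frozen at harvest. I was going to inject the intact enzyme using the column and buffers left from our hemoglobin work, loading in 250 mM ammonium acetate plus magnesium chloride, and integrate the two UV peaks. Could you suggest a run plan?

A quick run in those buffers could label a good deal of unmodified enzyme as glycated. Their salt can drive such an acidic protein onto a boronate column whether or not it bears sugar.

Today, isolate the enzyme from both samples by size exclusion. Make magnesium-free 100 mM ammonium acetate, pH 8.6, and an eluent of the same composition plus 400 mM sorbitol.

Give tomorrow to the salt level, which matters most. Inject both samples repeatedly at, above and below 100 mM, as the evidence for that value is limited to one enzyme. Settle where the harvest sample's retained peak is smallest and still reproducible. Then try extra sorbitol to establish that elution is complete.

On Thursday, collect both peaks for intact mass analysis. Most molecules with +162 Da additions should be retained, and unless many escape, leave the salt low. Note any retained species lacking sugar, since they inflate your figure.

On Friday, report apparent glycation for stored and harvest material as 100 × retained area / combined area, after blank correction at 280 nm.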